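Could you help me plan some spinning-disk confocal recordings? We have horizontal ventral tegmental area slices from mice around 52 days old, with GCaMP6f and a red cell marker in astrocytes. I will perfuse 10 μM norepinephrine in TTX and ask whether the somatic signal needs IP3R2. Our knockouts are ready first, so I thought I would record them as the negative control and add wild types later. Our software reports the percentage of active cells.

Run wild types first. Nearly all their somata can respond at your dose, but other preparations show nothing obvious at several times that concentration, and nobody knows why. If yours stay flat, try hippocampal astrocytes to test the drug and microscope. Until your tegmental wild types respond, a quiet knockout tells you little.

Also treat the knockouts as an experimental group. In this region, most may still react, with a steady elevation around a third the height of the wild-type oscillations. Your software would call both active, whichever microscope supplied the images.

Draw somata on the red channel so that activity does not guide selection. Record a baseline, apply the drug for three minutes, and export raw traces. Compute (F − F0)/F0 with F0 fixed before application, since a rolling baseline could subtract the plateau. Start a one-minute window when the whole field rises two standard deviations above baseline. Compare peak height, area and waveform between genotypes, leaving out peak frequency. Support for the knockout pattern is slim, so establish the ratio on your own rig.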